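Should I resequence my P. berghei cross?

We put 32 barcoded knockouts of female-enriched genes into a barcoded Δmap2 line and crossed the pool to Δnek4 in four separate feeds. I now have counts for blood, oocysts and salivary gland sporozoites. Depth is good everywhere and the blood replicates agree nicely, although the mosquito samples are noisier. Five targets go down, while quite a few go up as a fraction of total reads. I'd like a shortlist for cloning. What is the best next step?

Most people would resequence, or average the feeds and pick the biggest drops. Neither helps if the parent line is causing the noise. A mutation that makes a line female-only need not be harmless after fertilization. With Δnek4 males, expect the Δmap2 barcode to be a tight 50% in blood but lower and highly variable at both mosquito stages. As it falls, your targets rise as a fraction of total reads. Poor sporozoite development is the suspected reason, though the evidence is slim and gives no dependable correction factor.

1. Check that your blood was collected at least five days after transfection, with selection complete, and that each mutant has one background and one target barcode. The 50% expectation depends on this.

2. Calculate background / (background + all targets) for each feed at each stage, without averaging. Judge the mosquito values against the scatter in blood.

3. If they are low or erratic, switch to Δhap2. This is the step that matters most. Pilot the new cross through to salivary glands and apply the same calculation before scaling up.

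4. Repeat the screen with about 30 mutants and four replicates of about 50 mosquitoes, since each mosquito imposes a bottleneck of roughly 20 oocysts. Keep mouse passages to a minimum. Dissect midguts around day 12 and glands on day 21.

5. Divide each target's reads by target reads only, then compare with the blood those mosquitoes fed on. Distrust anything starting below about 1%. You can do this with your present counts, but it cannot undo interactions with Δmap2, so your five candidates remain provisional.

6. Make sure knockouts with known transmission defects are depleted. Run the pool in wild-type parasites to reveal background interactions in blood, then confirm candidates as clonal knockouts.

Finally, a flat barcode doesn't clear a gene, because the male's allele can rescue functions from the zygote onward. A mutant that copies its DNA but makes no sporozoites will also look fine until you reach the glands.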